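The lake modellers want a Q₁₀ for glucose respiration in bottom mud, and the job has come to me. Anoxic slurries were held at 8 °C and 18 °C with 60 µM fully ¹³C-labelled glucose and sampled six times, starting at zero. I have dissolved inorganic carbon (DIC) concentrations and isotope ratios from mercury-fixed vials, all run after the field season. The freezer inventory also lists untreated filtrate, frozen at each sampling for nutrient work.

With a ten-degree gap, Q₁₀ is simply the warm rate divided by the cold rate. Any error that affects the two slopes unequally goes straight into the model.

What could do that? The cold bottles probably used less glucose, so their subsamples went into storage with more food. Mercuric chloride does not always halt sediment microbes, even at high doses. Binding by sulfide or organic matter might explain that, though neither the cause nor the frequency is settled. Extra ¹³CO₂ in late cold vials would steepen that slope and shrink Q₁₀, while extra in early ones would do the reverse. A straight fit could mislead me either way.

That makes the frozen filtrate the most valuable thing I have, since it records how much glucose had really gone at each sampling.

First, I will reserve those tubes and confirm that they went promptly to −20 °C or colder. Next, I will quantify labelled and unlabelled glucose by GC-MS, matching the standards to the lake's salinity.

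Then I will convert each DIC result to excess ¹³C by multiplying the concentration by the difference between its ¹³C atom fraction and the natural one. The starting vials should be close to zero.

Now comes the deciding comparison. Each glucose carries six labelled carbons, so the ceiling is 6 × (S₀ − Sₜ), where S is labelled glucose. A loss of 10 µM, for instance, would allow at most 60 µM excess. Anything above its ceiling by more than the combined measurement error gets excluded and listed.

Finally, I will fit the accepted points against time for each temperature, adjust for removed volume, headspace CO₂ and dilution, divide by the labelled share of glucose, and take the ratio.

I must tell the modellers that modest storage gains can escape notice, since some glucose becomes biomass or fermentation products. If too few points remain, I will repeat the incubation with prompt analysis.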